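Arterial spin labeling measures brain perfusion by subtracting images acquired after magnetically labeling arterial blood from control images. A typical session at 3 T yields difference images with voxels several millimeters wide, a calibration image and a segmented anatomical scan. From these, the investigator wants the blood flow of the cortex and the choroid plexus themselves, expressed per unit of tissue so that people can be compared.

Include cerebrospinal fluid (CSF) by default when correcting for partial volume. Over each 5×5 neighborhood, regress the difference signal on gray matter, white matter and CSF fractions:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

Quantify perfusion from mGM, checking that the plexus is segmented as gray matter. Labeled water enters CSF and persists even at routine delays, so the customary two-tissue model inflates cortical signal by roughly 10% and plexus signal by roughly 30%. These sizes rest on limited evidence, so refit without CSF to check yours. Because mCSF also absorbs arterial signal, it cannot measure blood–CSF exchange.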